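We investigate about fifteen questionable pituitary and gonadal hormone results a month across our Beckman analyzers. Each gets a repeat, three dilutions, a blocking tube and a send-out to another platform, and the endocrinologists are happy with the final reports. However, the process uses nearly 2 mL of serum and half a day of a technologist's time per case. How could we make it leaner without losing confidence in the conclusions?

I'd switch to a tiered workup that stops once the question is answered, with the other platform as the first main test. It takes little bench time and catches more kinds of interference than dilution or blocking, either of which can look normal in an affected sample.

- Start with a five-minute review of history, medications, biotin and sample quality, then repeat once. If the result doesn't reproduce, investigate handling or the analyzer.
- For raised prolactin, do PEG precipitation first, since macroprolactin can affect both platforms. Add PEG for an unexplained high TSH too.
- Otherwise, send one aliquot to a different manufacturer's method, or LC-MS/MS for testosterone and estradiol. Another Beckman analyzer isn't an independent check.
- If the methods agree within their usual difference, report and stop, unless clinical suspicion remains strong.
- If they disagree, run the blocking tube and a single dilution, such as 1:5, provided it stays well within the measuring range. Keep the full series for ambiguous cases.

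For LH, I'd drop the routine blocking tube. On Access/DxI it can falsely raise some samples severalfold, possibly because its mouse antibodies bind the assay's anti-mouse particles. If you do use it, a fall into agreement with the other platform supports interference, but a rise seen only on Beckman suggests a tube artifact. Other Beckman assays may be affected, so check their inserts for anti-mouse components and try the tubes on several unaffected sera.

A suspected hook effect skips the tiers and needs an immediate 1:100 dilution. If the send-out is slow or expensive, do blocking and one dilution first (except for LH), and send out when they're negative, blocking raises the result or you need a reportable value. Even when blocking reveals interference, the blocked result isn't necessarily the true concentration. For urgent cases, run everything in parallel.

Before switching, apply these rules on paper to your last 50 to 100 cases and count how many conclusions would have changed. That uses no serum, shows which steps earn their place and gives the endocrinologists evidence to sign off on. Keep any step that was the only one to catch an important case, but recheck any conclusion that rested solely on a rise after blocking.

Batching nonurgent cases weekly will probably save the most time. For volume, use low-volume cups and ask the referral lab for its true minimum, which is often well below the requested amount. Straightforward cases should then need under 1 mL, leaving a frozen reserve for the difficult ones.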